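A quick reader sees underweight mouse pups with raised stress hormone after maternal separation and early weaning, and credits the separation. However, that picture appears on recovery gel and largely disappears on moistened chow. Malnutrition may be contributing, since the gel is low in protein and lacks vitamins.

Cultured retinal pigment cells can mislead in the opposite direction. Red light seems to do nothing to their nitric oxide signal in buffer without fuel, but raises it when pyruvate is included, possibly by feeding respiration. In each case, provisioning shapes what gets attributed to the treatment.

Exercise

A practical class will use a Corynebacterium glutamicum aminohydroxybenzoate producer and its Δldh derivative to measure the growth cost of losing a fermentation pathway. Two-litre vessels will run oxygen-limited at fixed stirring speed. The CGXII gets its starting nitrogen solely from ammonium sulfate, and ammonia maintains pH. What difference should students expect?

Solution

The class would price a defect on a single restricted diet, and such a measurement charges any dietary shortage to the defect. The deletion matches separation, the medium matches gel or bare buffer, and biomass is the readout. Unlike the pups, these strains also set their own rations, since less acid brings in less ammonia.

Expect the mutant to reach about half the parent's biomass. Students would probably assign that whole loss to impaired NAD+ regeneration, overstating the unavoidable cost.

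This CGXII lacks urea, and adding it restores Δldh growth to about the parent's level. Whether nitrogen or released CO2 is responsible remains unsettled. Before discussing redox balance, have the class grow both strains in replicate with and without 5 g/L filter-sterilised urea, keeping acid ready for an early pH rise. Have them rank the strains by product per dry biomass, alongside titre, since the apparent weakling may prove better in supplemented fed-batch.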